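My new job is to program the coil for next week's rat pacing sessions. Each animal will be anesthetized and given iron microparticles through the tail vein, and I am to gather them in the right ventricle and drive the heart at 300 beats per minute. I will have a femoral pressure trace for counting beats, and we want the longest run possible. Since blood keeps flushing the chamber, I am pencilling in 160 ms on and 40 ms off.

I need to reverse those times. In rats at this rate, 40 ms gaps cost about nine-tenths or more of the captured beats, even with enough particles still in place. Retention alone won't buy me pacing.

If I try another waveform, I'll follow it with brief pulses from zero, without reinjecting. Improvement would rule my alternative out, but anything else can't vindicate it, because capture fades.

I'll program square pulses lasting 40 ms, with the field completely off for 160 ms, and accept some washout and runs lasting only seconds.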